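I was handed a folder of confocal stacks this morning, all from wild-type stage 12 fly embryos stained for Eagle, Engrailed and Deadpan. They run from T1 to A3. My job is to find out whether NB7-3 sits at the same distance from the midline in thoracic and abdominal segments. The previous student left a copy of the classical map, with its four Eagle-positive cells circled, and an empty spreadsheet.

A rushed comparison would pair the wrong cells if my target were NB3-3, since an extra Eagle-positive neuroblast takes its expected spot in the thorax. I would want Msh for that job. But both of those cells lack Engrailed, and I am measuring NB7-3, which expresses it. The posterior Eagle-positive, Engrailed-positive pair is NB6-4 and NB7-3 in both regions, so these stacks will do. I'll pick out NB7-3 using the map as usual, measure its distance from the midline, and compare thorax with abdomen within each embryo.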